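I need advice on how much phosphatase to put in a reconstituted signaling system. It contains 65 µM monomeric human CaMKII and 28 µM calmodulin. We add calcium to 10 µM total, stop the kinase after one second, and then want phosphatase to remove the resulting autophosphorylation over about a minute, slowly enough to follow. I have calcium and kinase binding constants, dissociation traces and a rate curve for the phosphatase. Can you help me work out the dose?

Calcium binding constants describe where calmodulin eventually settles, but after one second with scarce calcium, its two lobes are rarely expected to be full together. Equilibrium loading could overstate your phosphatase's starting substrate about a hundredfold, dwarfing the severalfold underestimate from letting only full calmodulin bind kinase.

Calculate that substrate kinetically first. Conserve calcium and write mass-action equations for zero to two ions per lobe, both free and kinase-bound. Require equal affinity enhancement for calcium and kinase around each cycle, and fit rates to your traces. Let bound subunits pair and phosphorylate at about 1 per second when full, or 10 to 20 times slower with one loaded lobe. Plot free calcium and all states, checking that fully loaded forms stay within 2.5 µM. Sample uncertain constants and use partial rank correlations to find which control the yield.

Then integrate your phosphatase rate curve from that yield, adjusting the dose until clearance takes a minute. The error estimates are purely computational, so measure one sample without phosphatase before committing your enzyme.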